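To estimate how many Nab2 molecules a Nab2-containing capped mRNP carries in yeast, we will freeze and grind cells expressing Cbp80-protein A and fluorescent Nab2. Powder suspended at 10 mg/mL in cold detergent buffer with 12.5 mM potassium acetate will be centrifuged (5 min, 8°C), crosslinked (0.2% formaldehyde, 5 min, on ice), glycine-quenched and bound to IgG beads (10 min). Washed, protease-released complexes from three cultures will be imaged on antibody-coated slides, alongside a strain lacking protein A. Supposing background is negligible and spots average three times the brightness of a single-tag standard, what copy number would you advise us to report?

Single-molecule pull-down was developed on fairly stable protein complexes, and it assumes that composition survives extraction. An mRNP is less secure, because Nab2 binds RNA reversibly and low salt favours binding. Nab2 could therefore join particles after lysis, which the strain lacking protein A would not reveal.

To turn a true count of two into three, however, a third of the signal would have to arrive in the extract. Suspension at 10 mg/mL dilutes cell contents roughly a hundredfold, leaving Nab2 at a few nanomolar, much of it already bound, with abundant other RNA competing for the remainder. Only cold minutes pass before fixation, so gains that large are unlikely. Brief, mild formaldehyde treatment at this dilution mainly joins existing neighbours.

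Brightness counting also assumes equivalent fluorophores. A standard carrying the same tag, imaged identically, cancels most photophysical differences. Immature tags and Nab2 lost during washing would cause some undercounting, probably modest after crosslinking and rapid handling.

The appropriate figure is about three Nab2 molecules per Nab2-containing capped mRNP, reported as a mean for isolated particles with the brightness distribution alongside. It is not a fixed stoichiometry, and it excludes capped particles lacking Nab2.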